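A perturbation that weakens a marker can cause the affected cells to be misclassified. Fungal spores lying on airway cells take up little wall dye, probably because their germination stalls. Judged against bright spores grown alone, they are wrongly scored as hidden inside the cells.

Similarly, treated mouse neurons can lose an identifying protein yet retain Cre, an engineered labelling enzyme driven by the same gene, possibly because it decays slowly. Rejecting them as mislabelled discards real, affected cells. Both errors apply an unperturbed standard to perturbed material.

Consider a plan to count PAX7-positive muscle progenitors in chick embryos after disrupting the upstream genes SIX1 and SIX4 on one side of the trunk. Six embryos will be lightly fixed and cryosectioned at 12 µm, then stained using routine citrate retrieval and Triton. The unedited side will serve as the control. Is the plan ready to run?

The unedited side supplies the unperturbed standard, as the solitary spores did, while edited progenitors could resemble the neurons, present but unmarked. Their loss would then be exaggerated, however bright the tissue across the midline.

In chick this is a suspicion, but it warrants a pilot. In Six1/2/4/5 knockout mouse fetuses, the routine stain works in controls and misses surviving mutant cells, probably because each contains less PAX7. Detection there requires 10 minutes in −20°C acetone and 10 minutes of air-drying before blocking. Compare that treatment, citrate and both on adjacent sections of edited muscle, with no-primary controls. Additional specific nuclei would indicate that the routine stain undercounts. Choose the method by its performance on the edited side, and only then count both sides.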